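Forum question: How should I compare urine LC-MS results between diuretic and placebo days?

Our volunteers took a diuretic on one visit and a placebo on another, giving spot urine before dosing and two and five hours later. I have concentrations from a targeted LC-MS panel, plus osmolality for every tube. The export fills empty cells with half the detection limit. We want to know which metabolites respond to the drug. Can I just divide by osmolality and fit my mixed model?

Best answer: Screen the raw values first, because your drug dilutes the urine. Those filled cells are constants. If osmolality drops from 750 to 250 mOsm/kg, division turns a constant into a threefold "drug response". Instrument background behaves likewise, and switching to creatinine won't help.

Undo the filling and treat nondetects as censored, meaning known only to lie below a limit. Inspect the chromatograms of your most dilute tubes, and count values under the quantification limit for each visit and hour. If there are just a few, keep and flag the measured numbers. If there are many, drop that compound or use only comparisons where it is measurable.

Next, plot log raw concentration against log osmolality, overall and within each visit and hour, since a real drug response can flatten the pooled line. Slopes near one support division. Compounds with a narrow range and a slope near zero should be documented and analyzed separately, undivided. No cutoff has been validated, so weigh the confidence interval and assay precision.

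Model the rest as log(concentration/osmolality), and revisit any hit shaped like 1/osmolality.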